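How can a smooth calibration be wrong? I've been reading about voltage dyes, calibrated against voltages calculated from assumed ion permeabilities. Overstate sodium and chloride permeability, and the voltage axis contracts, so the dye seems too sensitive. The quantity being estimated pays for the one taken on trust.

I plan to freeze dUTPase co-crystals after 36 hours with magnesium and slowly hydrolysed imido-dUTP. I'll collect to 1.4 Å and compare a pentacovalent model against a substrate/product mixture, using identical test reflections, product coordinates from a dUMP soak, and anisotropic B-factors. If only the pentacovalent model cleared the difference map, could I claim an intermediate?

My mixture also contains something untested, whose error the rest of the analysis must carry. The soaked pose is my permeability, and the apparent need for five bonds is my inflated sensitivity. In at least one dUTPase, added product relaxes, while product made in the crystal keeps its new oxygen on the attack axis, even without ordered magnesium or leaving group. My mixture could lose merely because I misplaced that oxygen.

So I couldn't claim it. I need a reference from sister co-crystals aged to completion, with no analogue added. I'll sample several ages beyond four days, verify that omit maps lack β- and γ-phosphates, and build the monophosphate from density. Then I'll repeat the comparison with both phosphates tetrahedral, estimating substrate occupancy from the leaving group.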